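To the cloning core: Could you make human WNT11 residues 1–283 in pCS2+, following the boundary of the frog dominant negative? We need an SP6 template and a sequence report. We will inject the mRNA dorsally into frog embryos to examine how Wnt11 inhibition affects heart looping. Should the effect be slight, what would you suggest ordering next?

Thanks for the request. Your boundary comes from another species' protein, and similar proteins can respond quite differently to losing the same region. One remnant may build up while its counterpart stays scarce, probably because it is less stable. Human 1–283 is a scarce one, so you could underestimate how much looping depends on Wnt11.

We suggest ordering alternative lengths now. Keeping the conserved cysteine and a native ending doesn't make an endpoint portable: a cut 12 residues earlier improves the human inhibitor, although it impairs frog Wnt11b. We would supply 1–271, 1–283 and two neighbours, all without extra terminal residues.

Inject matched doses into siblings, alongside full-length ligand and the frog inhibitor. Measure the human proteins with an antibody that recognises them all, correcting for loading. Use a well-expressed version that tends to abolish pitx2c, rather than making it bilateral as excess active ligand does.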